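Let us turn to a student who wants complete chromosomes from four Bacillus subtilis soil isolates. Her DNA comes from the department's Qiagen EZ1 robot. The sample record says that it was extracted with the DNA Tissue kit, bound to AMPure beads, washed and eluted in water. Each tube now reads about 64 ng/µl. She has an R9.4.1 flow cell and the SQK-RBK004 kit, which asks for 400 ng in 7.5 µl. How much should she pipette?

The name of that robot should make you pause. When DNA is still in EZ1 elution buffer, adding more than 2 µl reportedly inhibits the rapid library reaction. Sodium azide is the suspect, though neither the cause nor the threshold is firmly established. In that situation we would stop at 2 µl and accept less DNA, because roughly 125 ng can be enough to close a chromosome.

But follow her record to its last step. The DNA went onto beads, was washed and came off in water. The robot's buffer was discarded along the way, and the reason for restricting the volume went with it.

So she does the ordinary arithmetic. Four hundred divided by 64 gives 6.25 µl of DNA, and another 1.25 µl of nuclease-free water brings it to 7.5 µl. She adds the barcoded fragmentation mix, follows the protocol and collects at least fiftyfold coverage for each isolate. What counts is the liquid that the DNA is in when you pipette it.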